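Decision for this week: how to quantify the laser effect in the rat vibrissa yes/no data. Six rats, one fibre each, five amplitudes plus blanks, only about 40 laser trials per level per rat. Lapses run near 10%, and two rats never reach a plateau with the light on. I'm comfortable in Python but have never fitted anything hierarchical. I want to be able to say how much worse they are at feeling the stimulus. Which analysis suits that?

Use the laser-induced drop in d′, calculated per rat. It helps separate sensitivity from bias and needs neither a plateau nor a hierarchical model.

1. At each amplitude, compute z(hit rate) minus z(false alarm rate) with scipy.stats.norm.ppf, using laser blanks for laser trials and control blanks for controls. Add 0.5 to every yes and no count to avoid infinities.
2. Average the laser minus control difference across amplitudes, bootstrapping trials for each rat's interval.
3. Report all six values, their mean and its 95% t interval.

Lapses also lower d′, so plot it by amplitude, since a loss mainly at the strongest levels could reflect disengagement. For stimulus units, add the amplitude where d′ reaches 1, giving a lower bound for any rat that never gets there.

Silencing only contralateral cortex can bias animals towards "no". Evidence is mixed, so check whether the laser lowers false alarms. If so, report impaired detection, since even d′ may not isolate lost feeling without bilateral silencing to cancel the bias.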